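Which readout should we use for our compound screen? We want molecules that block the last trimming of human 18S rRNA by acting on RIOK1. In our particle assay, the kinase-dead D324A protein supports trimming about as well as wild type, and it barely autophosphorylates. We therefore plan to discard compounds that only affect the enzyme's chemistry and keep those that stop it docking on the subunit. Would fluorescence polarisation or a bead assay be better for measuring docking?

Best answer: Hold off on choosing, because your data do not justify discarding that class of compounds. In cryo-EM of matured 40S subunits, D324A appears to contain ADP and a phospho-aspartate. It seems to split ATP and then keep the products. If a subunit needs just one such event, the mutant could support trimming using the very chemistry you plan to ignore. That interpretation comes from a map of cell-derived particles and gives no rate, so test it in your system.

1. Review the evidence for inactivity. Autophosphorylation does not report one turnover on a ribosome, and a routine free-phosphate assay could miss it too.

2. Collect uncleaved particles by depleting RPS26, as those pulled down through D324A may be largely mature. Try adding RPS26 back, since ATP alone gives only partial stimulation.

3. Give each protein buffer, 1 mM ATP or 1 mM AMP-PNP for an hour. Shorten the RNA with an oligonucleotide and RNase H, run a denaturing gel, and compare mature/(mature + precursor) with the buffer value.

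4. Judge the need for hydrolysis from AMP-PNP. Stimulation suggests that binding is enough, whereas failure might only reflect poor mimicry.

5. Find out what the bound mutant contains. Run a single-turnover reaction with alpha-labelled ATP and denature it before separating the nucleotides, so that trapped ADP is counted. If you have a map, fit both ATP and ADP plus a phosphorylated residue.

6. Follow RIOK1 departure separately, relative to a core ribosomal protein. Accumulation on finished subunits indicates faulty release.

Current evidence favours ATP binding as the trigger for trimming and product release as the route to RIOK1 dissociation. A docking screen could therefore miss both compounds that exclude ATP and compounds that prevent recycling. Use trimming as your readout, with RIOK1 retention as a second assay.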